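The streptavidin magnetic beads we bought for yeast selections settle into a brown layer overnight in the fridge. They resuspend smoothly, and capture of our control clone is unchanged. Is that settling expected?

Yes, that's completely normal. The beads contain iron oxide, which makes them brown and denser than the buffer, so micron-sized ones readily settle overnight. Smooth resuspension and unchanged capture of your control clone tell you that they're fine to keep using.

The only practical consequence is that you need to mix the stock thoroughly before taking any out. Vortex for about 30 seconds or rotate for five minutes, check that nothing remains on the bottom, and pipette straight away. If you're dispensing into several tubes, remix between them so that each selection gets the same number of beads. Keep the tubes gently rotating during incubation with yeast too, since both beads and cells will sink.

Store the vial upright and tightly capped at 2 to 8 °C, with the beads covered by liquid. Freezing or drying can cause permanent clumping, so keep it away from the back wall of the fridge. It's also best to wash only the aliquot you need that day, leaving the rest in its original buffer with the preservative.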